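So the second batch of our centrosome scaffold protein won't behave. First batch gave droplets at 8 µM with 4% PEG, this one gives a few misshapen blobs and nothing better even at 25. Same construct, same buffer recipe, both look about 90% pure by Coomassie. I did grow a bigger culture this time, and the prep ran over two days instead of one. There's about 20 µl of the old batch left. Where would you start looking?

My best bet is that the longer prep left you with partly aggregated or nicked protein, either of which can look 90% pure by Coomassie. I'd check in this order:

1. Aggregation. Spin the new batch at 20,000 g for 15 minutes at 4 °C, remeasure the concentration and test the supernatant. If droplets return, aggregates were interfering. Gel filtration with fresh reducing agent is the more thorough fix.
2. Clipping. Run 1 µg of each batch side by side on a long gel. Look for a small shift or doublet, and follow up with intact mass if available. Clipping means a new prep with more protease inhibitors.
3. Nucleic acid carryover from the heavier lysate. An A260/A280 near 0.6 is clean, while above about 0.7 calls for nuclease, a high salt wash or a heparin column.
4. Different final conditions. Check pH, salt carried in with the protein and the PEG stock.

Spend about 5 µl of the old batch on the gel, a spectrum and a small droplet assay beside the new one, using identical reagents. If it now fails too, suspect the reagents first. Save the rest.

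If nothing rescues the new batch, repeat the original scale in one day, and freeze single-use aliquots. For larger cultures, split the pellet and purify one portion at a time.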